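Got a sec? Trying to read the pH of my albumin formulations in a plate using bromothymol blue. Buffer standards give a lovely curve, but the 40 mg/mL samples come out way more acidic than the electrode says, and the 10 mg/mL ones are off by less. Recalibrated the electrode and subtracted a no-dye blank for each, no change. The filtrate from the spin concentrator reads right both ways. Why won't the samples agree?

Albumin is almost certainly binding the bromothymol blue and favouring its yellow form, the classic indicator "protein error". That explains why the error grows with concentration and vanishes in the filtrate. A no-dye blank can't correct it, so trust the electrode.

- For a few samples, use a microelectrode in the wells, or keep reading the filtrate.
- For full plates, spin through a 10 kDa ultrafiltration plate and add dye afterwards.
- For direct readings, make standards at each albumin concentration and assign their pH by electrode. Match the albumin lot and excipients, since fatty acids and surfactants affect binding.

Phenol red binds less strongly and is worth trying between pH 6.8 and 8.2, but check it against the electrode at 40 mg/mL first.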